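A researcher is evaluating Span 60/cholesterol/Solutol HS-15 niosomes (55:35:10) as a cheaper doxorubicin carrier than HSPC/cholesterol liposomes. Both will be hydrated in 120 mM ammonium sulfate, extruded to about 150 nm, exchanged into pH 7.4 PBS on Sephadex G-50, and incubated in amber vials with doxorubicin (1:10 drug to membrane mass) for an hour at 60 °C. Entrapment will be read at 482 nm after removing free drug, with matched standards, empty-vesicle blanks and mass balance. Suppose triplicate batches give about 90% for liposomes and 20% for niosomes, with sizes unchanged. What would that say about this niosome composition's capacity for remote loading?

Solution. Remote loading requires neutral doxorubicin to enter while the membrane retains sulfate and an acidic interior. The final percentage therefore reflects both how much drug the vesicles could hold and whether their gradient survived the incubation.

First consider the reservoir. A 1:10 mass ratio supplies about 0.17 micromoles of drug per milligram of membrane. Assuming roughly three microliters of internal volume per milligram, 120 mM ammonium sulfate provides about 0.7 micromoles of ammonium, a comfortable excess. Similarly sized niosomes are unlikely to enclose so much less that this explains the gap. Measurement error is also a poor candidate, because blanks cover scattering, matched standards cover the optical response, and mass balance would expose major losses. Doxorubicin can degrade or aggregate in warm PBS, but the liposomes reached 90% in that same buffer.

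Temperature remains. An hour at 60 °C suits HSPC, whose long saturated chains form a membrane that, with cholesterol, admits drug when hot yet still retains ions. Span 60 melts in a similar range, which makes the conditions look transferable, but similar melting points do not imply similar permeability. This membrane is built largely from single-chain surfactant and includes Solutol, a micelle-forming solubilizer that can favor transient defects. At 60 °C it may leak ammonium sulfate, dissipating the gradient and releasing drug already accumulated. Unchanged diameter argues against fusion or dissolution, but vesicles can lose their small solutes without changing size.

The 20% consequently shows poor loading under these conditions and leaves the composition's capacity unresolved. Gradient loss during heating is the leading explanation, though only moderately certain, since the membrane might also leak when cool.

Before rejecting the formulation, run a loading time course at 25, 37, 45 and 60 °C, checking the gradient with acridine orange in identically treated drug-free vesicles. Better uptake with a preserved gradient at lower temperature would implicate the protocol, whereas failure to hold a gradient at any temperature would count against the composition itself.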